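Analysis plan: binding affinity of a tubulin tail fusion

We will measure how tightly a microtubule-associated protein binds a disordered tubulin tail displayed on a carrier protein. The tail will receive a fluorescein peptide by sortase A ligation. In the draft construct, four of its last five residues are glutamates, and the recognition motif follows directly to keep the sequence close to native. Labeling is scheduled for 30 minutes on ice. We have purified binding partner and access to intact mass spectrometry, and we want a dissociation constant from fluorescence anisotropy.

The titrations require a well-labeled probe, so we will first revise the construct by inserting one glycine before the motif, retaining the customary glycine after it. An acidic cluster at this position can slow ligation even when the tail is fully flexible. As drafted, the preparation could consist largely of unlabeled protein, which could compete for the partner and distort the fitted affinity.

A room-temperature pilot will replace the incubation on ice. It will use the fluorescein peptide at its production concentration, with samples every 30 minutes for four hours. We expect to need hours even with abundant peptide.

From deconvoluted mass spectra, we will calculate conversion as product area divided by the summed areas of product, substrate and hydrolyzed protein, assigning solvent adducts to their parents. The preparative reaction will stop at the plateau. If the protein degrades before then, we will use a ten-residue glycine-serine spacer.

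Support for this design comes from few proteins, so our pilot will govern the schedule. Before reporting an affinity, we will check by competition that the modified tail binds like the native one.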